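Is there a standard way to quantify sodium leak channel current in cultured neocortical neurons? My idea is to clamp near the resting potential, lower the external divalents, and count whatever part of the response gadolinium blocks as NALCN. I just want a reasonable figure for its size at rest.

You'll need more than one voltage. In mouse neocortical cultures, that response reverses around −60 mV, whereas NALCN reverses around 0 mV. Finding little current at rest therefore doesn't mean there is little NALCN.

Add 1 µM TTX to remove the much larger voltage-gated sodium contribution. Step from −70 mV to voltages between −100 and −50 mV for 50 ms, averaging the last 5 ms. Subtract currents in normal divalents (1.1 mM each of Ca²⁺ and Mg²⁺) from those in low divalents (0.2 mM each). Then subtract the same difference obtained in 10 µM Gd³⁺, and call the result D(V).

A straight line heading to zero near 0 mV lets you measure at rest. Much more negative reversal, or time-dependent outward current, calls for estimating the −70 mV current as 0.7 × D(−100). That assumes pure NALCN with constant conductance, so it may be high or low. It remains unresolved unless D(V)/V plateaus at the most negative steps and inward current holds steady during them.

Watch your seals and verify the channel genetically. For a mixed response, publish the estimate and the net resting current together.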